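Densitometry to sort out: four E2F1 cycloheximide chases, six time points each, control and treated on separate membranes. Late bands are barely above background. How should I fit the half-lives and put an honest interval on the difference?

Fit each chase separately, then compare control and treated within each experiment, so that your interval rests on four independent replicates.

1. Use unsaturated exposures, subtract local background and normalise to total protein or a stable loading control. Separate membranes are acceptable if both are in the linear range, because a scale factor doesn't change the decay rate.

2. Fit y = A × exp(−kt) by nonlinear least squares on the unlogged values, with half-life = ln(2)/k. Let A float, since time zero is noisy too. A straight line through logged values gives faint bands too much influence.

3. Keep late measurements, including slightly negative ones, without replacing them with zero. Fix the plateau at zero unless the residuals consistently show a stable fraction, as six points rarely support a third parameter.

4. Assuming control and treated were run together, calculate the four half-life differences. Their mean ± 3.18 × SD/2 is the 95% confidence interval. For a fold change, do the same with the log ratios and exponentiate. If the cultures weren't paired, use a Welch interval.

5. Refit without the near-background points, using one cutoff throughout, such as three SDs above blank regions. Report it if the conclusion changes.

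Plot all four pairs with the estimate and interval. If a curve never reaches 50%, flag its half-life as extrapolated. If most signal is gone by the first chase point, repeat with earlier sampling, ideally with both conditions on one membrane.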